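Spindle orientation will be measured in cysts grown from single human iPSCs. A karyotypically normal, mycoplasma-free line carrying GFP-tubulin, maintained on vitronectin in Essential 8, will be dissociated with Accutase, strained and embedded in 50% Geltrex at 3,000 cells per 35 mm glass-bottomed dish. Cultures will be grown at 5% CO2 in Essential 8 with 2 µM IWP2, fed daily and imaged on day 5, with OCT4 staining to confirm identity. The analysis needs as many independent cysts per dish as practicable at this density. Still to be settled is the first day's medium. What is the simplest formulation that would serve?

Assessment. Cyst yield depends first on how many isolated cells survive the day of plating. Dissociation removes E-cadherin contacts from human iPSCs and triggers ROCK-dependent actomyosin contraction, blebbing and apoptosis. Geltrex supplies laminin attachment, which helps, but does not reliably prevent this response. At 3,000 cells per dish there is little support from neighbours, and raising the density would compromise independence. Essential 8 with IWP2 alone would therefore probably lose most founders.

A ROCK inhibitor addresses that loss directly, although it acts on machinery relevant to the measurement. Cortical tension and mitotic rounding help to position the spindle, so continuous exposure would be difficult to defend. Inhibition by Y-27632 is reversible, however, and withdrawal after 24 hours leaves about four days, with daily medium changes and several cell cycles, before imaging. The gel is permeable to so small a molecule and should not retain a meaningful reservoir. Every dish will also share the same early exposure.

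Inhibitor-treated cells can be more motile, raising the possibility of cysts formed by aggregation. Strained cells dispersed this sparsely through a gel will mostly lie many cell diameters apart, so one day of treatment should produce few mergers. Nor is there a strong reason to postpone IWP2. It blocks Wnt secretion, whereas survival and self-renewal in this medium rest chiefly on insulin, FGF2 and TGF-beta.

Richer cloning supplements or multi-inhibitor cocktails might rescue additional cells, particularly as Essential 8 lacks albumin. Does the surrounding gel make that lack harmless? Each founder is still effectively alone, and laminin attachment need not replace whatever soluble protein provides. Only experiment can settle the matter, and the few results available suggest that many sparse, embedded cells die in Essential 8 despite Y-27632. Adding albumin alongside it tends to raise survival to roughly the level given by CloneR. The reason is unestablished and other laboratories' results are mixed, so poor rescue is a risk to be checked.

The first day's medium, also used for resuspension, will be Essential 8 with 2 µM IWP2, 10 µM Y-27632 and 1% serum albumin, with the last two omitted from the 24-hour feed onward. Day-5 counts from a few parallel dishes lacking albumin will show whether this line needs it.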